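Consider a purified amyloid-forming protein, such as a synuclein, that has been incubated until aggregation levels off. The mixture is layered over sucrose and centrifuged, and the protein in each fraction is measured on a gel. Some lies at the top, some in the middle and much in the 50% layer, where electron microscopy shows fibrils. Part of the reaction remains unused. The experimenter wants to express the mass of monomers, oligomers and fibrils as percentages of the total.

Write the total as M + L + D + F = 1, where the terms are the mass shares of monomer, light oligomer, dense oligomer and fibril.

The top of the gradient measures M, and the middle measures L. Dense oligomers can travel as far as fibrils, so the bottom measures D + F. Reading it as F overstates fibrils by D and understates oligomers equally. Micrographs cannot supply the missing equation, because they do not apportion mass.

We need a measurement that treats D and F differently. In plain buffer, a short spin pellets fibrils while dense synuclein oligomers can stay in the supernatant. Resuspend the reaction without sonication, reserve some, and spin a known volume without sucrose at 100,000g for 30 minutes. By HPLC or densitometry, determine s, the supernatant concentration divided by the unspun concentration. Then s = M + L + D, which gives F = 1 − s.

Since s still includes oligomers, a second separation is required. Immediately run the supernatant through 10–50% sucrose steps at 113,000g for 4 hours, alongside unspun reaction, fresh monomer and preformed fibrils. Quantify every fraction, bottom included, by SDS-PAGE with correction for volume. Let m be the share of protein recovered from the supernatant gradient that falls in the monomer control's zone. Because m = M/s, it follows that:

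- Fibril % = 100(1 − s).
- Monomer % = 100sm.
- Oligomer % = 100s(1 − m).

The sum is necessarily 100, so compare recovered and loaded protein separately.

The derivation assumes a clean first separation. Inspect both reaction gradients' bottom fractions by negative staining. If fibrils survive pelleting, spin longer and confirm clearance of the fibril control. Call the pellet "pelletable material" unless it is clearly fibrillar. Small or unstable oligomers may enter M. Evidence for D comes mainly from one γ-synuclein variant, so measure each sample and validate the spin for other proteins.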